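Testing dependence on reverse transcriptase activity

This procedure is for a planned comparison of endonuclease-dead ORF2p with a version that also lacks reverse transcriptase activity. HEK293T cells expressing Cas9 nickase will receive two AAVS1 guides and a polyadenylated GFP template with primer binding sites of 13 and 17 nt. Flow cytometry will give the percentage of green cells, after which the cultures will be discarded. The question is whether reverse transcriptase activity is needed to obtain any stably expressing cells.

Cells can express a payload copied in by ORF2p while carrying faulty junctions. With these primer binding sites at AAVS1, about half of first-strand junction reads have indels, even after sorting. When exact insertion matters, we therefore start with both sites at 30 nt, which gives about four clean reads in five there at similar efficiency, and sequence both junctions at each target.

Here the question is only whether expressing cells arise. A green cell counts whether or not its junctions are exact, so the reporter is the right readout and the existing template will do.

1. Prepare matched cultures with the active and inactive reverse transcriptase. Keep guides, template and delivery the same, so that the enzyme's activity is the only intended difference.

2. Include cultures given everything except ORF2p, along with untreated cells. These reveal any signal from the delivered material and set the autofluorescence gate.

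3. Run independent transfections, and confirm comparable delivery and ORF2p expression. A failed transfection or a missing protein would otherwise look like a requirement for activity.

4. Grow all cultures for the same period, until any transient signal has faded in the controls. This keeps temporary expression out of the count.

5. Apply one gate to all samples, and collect enough live single cells to see rare positives. Insertion is of the order of 1% of cells, so a small sample could miss it.

6. Divide green cells by live single cells for each culture, and compare both enzymes with the control lacking ORF2p. Report the result as the frequency of expressing cells, since that is what was measured.

If the active enzyme gives a reproducible signal and the inactive one stays at background, conclude that reverse transcriptase activity is needed for detectable stable expression. Go ahead with flow cytometry as planned, without redesigning the template or sequencing junctions.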